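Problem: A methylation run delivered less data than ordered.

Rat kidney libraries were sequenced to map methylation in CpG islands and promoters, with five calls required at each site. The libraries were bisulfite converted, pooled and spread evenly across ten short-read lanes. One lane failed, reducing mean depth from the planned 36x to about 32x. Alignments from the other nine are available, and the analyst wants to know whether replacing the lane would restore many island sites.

Treat this as ordinary random loss of coverage. Losing a tenth of the data can remove far more island sites than expected when nanopore calls are filtered by confidence, because the same positions fail repeatedly. A failed lane of pooled bisulfite libraries involves no such selection, since every lane samples the same mixture. Fit a negative binomial to the observed island depths, scale its mean by 10/9, and compare the probabilities of fewer than five calls. Replace the lane only if that difference matters. At this depth it is usually small.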